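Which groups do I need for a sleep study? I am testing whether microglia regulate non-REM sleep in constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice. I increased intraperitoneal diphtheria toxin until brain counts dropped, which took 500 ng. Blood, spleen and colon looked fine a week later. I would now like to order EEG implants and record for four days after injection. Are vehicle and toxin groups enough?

You will probably need a low-dose group too. Adult lung interstitial macrophages express both your drivers and are removed by roughly a tenth of the dose that reduces microglia. Your checks could not have detected this, so run a pilot before ordering implants.

1. Screen both genes across organs using expression data or staining. Collect lung and any other candidate tissues.

2. Prioritize cells with current Cre protein and strong Cx3cr1 promoter activity. A lineage reporter records past recombination, so labeled cells will not necessarily die.

3. Give single doses of 0, 50, about 150 and 500 ng per mouse, and include toxin-treated littermates lacking the receptor. Go higher or repeat only if microglial loss is inadequate. Do not assume that 500 ng removes most microglia.

4. Take brain and peripheral organs together on days 1, 3 and 7, plus day 4 to cover the end of your recording. After a low dose, expect lung cells to fall within a day and return within about a week.

5. Gate live CD45-positive lung cells and set aside F4/80-positive, CD11c-high alveolar macrophages, whose abundance can hide the loss. From the remainder, take low-side-scatter cells positive for CD11b and F4/80. Split CD64-positive interstitial macrophages by CD206 and CD64-negative monocytes by Ly6C. Monocytes may also fall at your dose. Count neutrophils and eosinophils to assess inflammation.

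6. Compare absolute counts. If no dose affects microglia alone, find one that depletes the lung cells while leaving microglia intact throughout the recording period.

Then record vehicle, low-dose, high-dose and toxin-treated receptor-negative groups. If sleep changes at the low dose, microglial loss is unlikely to be the whole explanation. Unchanged sleep is less decisive, because that group does not reproduce every high-dose effect.

Whether losing these lung cells alters sleep is not established. The dose gap is also approximate, so verify it with your own toxin lot.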